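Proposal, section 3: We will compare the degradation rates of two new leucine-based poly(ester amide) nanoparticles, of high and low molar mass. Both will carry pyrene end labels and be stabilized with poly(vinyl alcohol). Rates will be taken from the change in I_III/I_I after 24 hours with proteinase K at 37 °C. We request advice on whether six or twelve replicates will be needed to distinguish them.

Review: The replicate number depends on whether this measurement tracks rate at all. It is a single late value from a probe that senses its surroundings. Where such a response overshoots and settles, fast and slow samples can finish together, and replication only makes their agreement more precise. Your two formulations could be declared equivalent despite degrading hours apart.

In related poly(ester amide)s, the ratio starts at a water-like 0.61 and increases to 0.67–0.69 on degradation. It can reach its highest point with digestion unfinished, then relax to about 0.65, perhaps because the fragments associate. For your leucine polymers this is a suspicion, which a pilot should settle.

First compare each intact sample with one hydrolysed in 2 mM NaOH for 24 hours at 37 °C, to find its direction and range. Then run triplicate enzyme time courses with enzyme-free controls, sampling every few minutes initially and regularly until the ratio is steady. If the curves rise from baseline and turn, make time to the peak the primary outcome, and calculate the replicate number from the scatter in those times.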